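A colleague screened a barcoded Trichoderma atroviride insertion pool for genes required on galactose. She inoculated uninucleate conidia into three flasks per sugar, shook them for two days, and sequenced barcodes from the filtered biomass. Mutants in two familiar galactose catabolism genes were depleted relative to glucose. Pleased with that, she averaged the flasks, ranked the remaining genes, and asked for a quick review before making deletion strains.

The familiar genes do not validate the ranking, because strong defects can show through when most scores are noise. She should correlate the individual flasks. Agreement near 0.1 is unsurprising for submerged mycelium, possibly because hyphae never separate and remix. New conidia harvested from agar can reach roughly 0.6.

I recommend repeating the screen on plates. She should split fresh conidia into a reference and replicate inocula for minimal agar with 1% galactose or 1% glucose. After about 84 hours at 28 °C, she should collect and mix each replicate's new spores for sequencing. Sporulation now affects the scores, but the glucose comparison removes general defects in it.

For each gene, she should average the barcode log2 ratios of relative abundance. A hit must fall below −1.5, with score divided by standard error below −3, against both reference and glucose.

Evidence for the plate advantage is limited and does not isolate its cause, so she should verify replicate agreement in a pilot. Deletions should start with genes supported by several insertions or both formats.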